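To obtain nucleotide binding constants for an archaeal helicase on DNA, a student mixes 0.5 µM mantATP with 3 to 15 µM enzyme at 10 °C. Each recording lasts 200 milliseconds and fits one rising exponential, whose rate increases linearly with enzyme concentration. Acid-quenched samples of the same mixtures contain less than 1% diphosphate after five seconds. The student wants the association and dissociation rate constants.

The signal here comes from free nucleotide becoming brighter as it binds. When cleavage occurs during a recording, weakly held diphosphate can escape and dim, offsetting a rise from a conformational change. These recordings end long before appreciable diphosphate forms, so product affinity cannot affect them, and the ordinary binding treatment applies.

Let B be bound nucleotide and N be total nucleotide. Because enzyme is in excess, its concentration is nearly constant, and

dB/dt = kon[E](N − B) − koff × B.

Starting from B = 0, integration gives

B(t) = Beq × (1 − exp(−kobs × t)), with kobs = kon[E] + koff.

Fluorescence is linear in B and therefore rises at the same rate. Plot the fitted rates against enzyme concentration after mixing. The slope is kon, the intercept is koff, and koff/kon is the triphosphate's Kd. If the intercept is poorly defined, measure dissociation by chasing freshly formed complex with unlabeled ATP. Report these as constants for mantATP at 10 °C. There is no reason to change the label.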